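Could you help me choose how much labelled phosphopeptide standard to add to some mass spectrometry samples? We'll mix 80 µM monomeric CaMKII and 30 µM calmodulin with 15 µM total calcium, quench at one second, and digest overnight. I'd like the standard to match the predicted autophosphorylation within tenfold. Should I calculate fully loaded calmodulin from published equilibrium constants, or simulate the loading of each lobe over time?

What decides this is that you're giving a four-site protein a small ration of ligand and only a moment to use it. In that position, many molecules may acquire some ligand while very few acquire a full set. Assuming instant equilibration can greatly exaggerate those few, and everything downstream of them.

Your mixture has one calcium ion for every two calmodulins, and the N-lobe tends to lose its calcium quickly while the C-lobe is slow to load. This probably explains why, in your range, the equilibrium route can predict about 100 times more autophosphorylation than lobe-resolved kinetics. It does also omit kinase binding by partly loaded calmodulin, but that severalfold underestimate is swamped. You could end up adding far too much standard and expecting a peptide too scarce to quantify.

Simulate the lobes. For your tolerance, four states will do: empty, N-lobe loaded, C-lobe loaded and full, with each lobe taking its two ions together. Let all four bind kinase, and subtract every bound ion from the free pool. Use about 1 per second for phosphorylation within pairs with full calmodulin, and a rate 10 to 20 times lower with one loaded lobe. Expect this to run some 10–60% above the complete nine-state model. Neither has been validated experimentally, so try the chosen amount on a pilot sample.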